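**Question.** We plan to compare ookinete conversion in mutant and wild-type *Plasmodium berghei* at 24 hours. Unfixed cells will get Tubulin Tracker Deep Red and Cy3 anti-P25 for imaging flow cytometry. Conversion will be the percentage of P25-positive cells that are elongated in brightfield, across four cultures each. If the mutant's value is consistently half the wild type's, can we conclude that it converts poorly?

**Best answer.** Unequal parasite loading is the usual objection, but you're taking a proportion within each sample. I'd look instead at your use of an internal stain on intact cells, since targets go undercounted when a probe can't get in. Reagents aimed at a transporter's inward-facing cysteine, for example, understate their effect when too little crosses the membrane.

Your ookinetes may indeed exclude Tubulin Tracker, although 4-hour zygotes admit it. Reports are mixed, so for a microtubule study you'd check with and without 250 µg/mL lysophosphatidylcholine for 2 minutes and a wash, expecting only some cells to label.

To bias conversion, however, that dye would have to decide which cells get counted. P25 is on the surface, and shape comes from brightfield, so a dark ookinete counts just like a bright one. Run it as planned. That result would show reduced conversion.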